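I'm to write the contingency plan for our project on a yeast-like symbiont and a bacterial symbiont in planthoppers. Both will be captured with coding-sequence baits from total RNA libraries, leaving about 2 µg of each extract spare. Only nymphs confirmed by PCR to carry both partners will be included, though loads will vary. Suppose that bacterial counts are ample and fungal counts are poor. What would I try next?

Anyone's first thought would be that the fungus is absent, but the PCR screen excludes that.

I'm more interested in our using one partner as an informal positive control for the other. Such a control shows that a procedure ran. It can't show that a different target came out equally pure, and impurities compete for the same limited readout.

So a bacterium at 90% coding could tempt me to call the fungus inactive when its reads had simply gone elsewhere. Nematodes captured from insect total RNA can yield merely 20-30% countable reads among those mapped, with much multimapping rRNA, and low loads are worst. With no known mechanism and mixed findings elsewhere, I can only suspect the same of a fungus.

I'd begin by remapping the lowest-load sample against insect, fungus and bacterium at once, keeping multimappers so that repeated rRNA loci stay visible. I'd also screen the baits against rRNA, without assuming that this would cure anything.

If ribosomal reads dominate, capture alone isn't enough for this eukaryote. I'd poly(A)-select the spare RNA and recapture the fungus, looking for something near 50% coding in one sample before rebuilding them all. The bacterium would keep its total RNA libraries.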